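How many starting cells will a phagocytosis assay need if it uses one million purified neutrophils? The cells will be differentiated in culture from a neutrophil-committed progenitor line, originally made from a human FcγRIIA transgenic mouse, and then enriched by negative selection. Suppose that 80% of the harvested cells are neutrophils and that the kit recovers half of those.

The usual approach scales up the input, which with mouse blood can waste donors. In FcγRIIA transgenic mice, platelet depletion can raise yield, perhaps by sparing platelet-bound neutrophils or by raising circulating counts. These cells grow in culture, however, with neither platelets nor a circulation, so ordinary scaling holds.

A harvest of N cells with neutrophil fraction p contains Np neutrophils. Selection retains a fraction r, leaving Npr. The required harvest is therefore the target divided by pr, or 1,000,000/(0.8 × 0.5). Harvest 2.5 million cells and select as usual.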